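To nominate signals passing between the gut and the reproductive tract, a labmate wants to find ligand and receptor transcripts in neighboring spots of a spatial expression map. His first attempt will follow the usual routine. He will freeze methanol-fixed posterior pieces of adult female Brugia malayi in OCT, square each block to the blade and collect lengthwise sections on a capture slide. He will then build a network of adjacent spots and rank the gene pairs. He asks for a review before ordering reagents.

The step to change comes well before the network analysis. He should re-embed each frozen piece onto flattened OCT on the cryostat chuck. His ranking depends on sections in which the two organs remain side by side over a useful distance, and missing stretches remove the very neighbors he wants to examine.

His routine can produce usable data, but whole sections can be difficult to get from the original block. Re-embedding makes them easier to obtain in these worms. The support for that is accumulated cutting practice, without a numerical comparison, and it is enough to make this his default. The likeliest explanation is that a worm frozen in a mold lies a little askew, however well the outside of the block is squared.

He may worry that warming during the transfer will spoil the transcripts. Thawing can degrade RNA, but in this methanol-fixed material the RNA integrity number is about the same after re-embedding. The expression maps also look similar, although very few animals underlie that comparison.

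I recommend this revised procedure.

1. Rinse the worms in PBS three times, then fix them for 5 minutes in 100% methanol at -20 °C.
2. Stain them briefly with hematoxylin so that they show through the embedding medium.
3. Cut posterior pieces about 5 mm long, cover them with OCT in molds, freeze them at once and hold them at -80 °C.
4. Before sectioning, move each piece onto a flat OCT bed on the chuck. One reasonable way, as yet untested, is to plane the bed with the blade, preserve the head angle and chuck rotation, and pare off the old OCT before laying the piece down and covering it.
5. Once it is frozen, section at 8 µm, budgeting for fewer than 20 sections from a piece.
6. Space the sections on the slide so that their OCT does not overlap.

He should order the reagents, add the transfer for every piece and build his network from the intact full-length sections.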